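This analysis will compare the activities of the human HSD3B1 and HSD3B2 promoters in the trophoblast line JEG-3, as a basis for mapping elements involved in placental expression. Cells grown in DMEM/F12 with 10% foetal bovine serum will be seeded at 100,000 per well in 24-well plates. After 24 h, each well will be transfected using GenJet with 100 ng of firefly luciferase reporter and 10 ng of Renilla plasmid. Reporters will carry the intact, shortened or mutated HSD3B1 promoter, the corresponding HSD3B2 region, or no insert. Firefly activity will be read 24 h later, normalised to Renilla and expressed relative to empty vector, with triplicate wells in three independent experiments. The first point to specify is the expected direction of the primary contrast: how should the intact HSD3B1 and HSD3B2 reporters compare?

Let's start with what makes the light. Firefly signal reflects how much luciferase has accumulated, so after Renilla correction we are mainly reading how well the cell's transcription factors drive each insert. HSD3B1 is the placental isoform, and JEG-3 cells express it and make progesterone. HSD3B2 belongs chiefly to the adrenal and gonads, where it relies on factors such as SF-1 that trophoblasts largely lack. Although the genes are closely related, each reporter has its own wells, so we cannot confuse their signals.

What would we see if there were no trophoblast preference? Both constructs would give similar activity, from basal initiation and the vector backbone. Empty vector shows us that background. Renilla could create a false difference if one promoter suppressed it by competing for factors, but it would need to shift severalfold to mimic a strong preference. That is unlikely with 100 ng of related reporters, and we would see it in the raw counts.

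We could also lose a real difference if our cells had been mislabelled or overgrown, because another line would supply different factors. However, the intruder would need to account for most of the transfected cells to erase the contrast, and would need something like an adrenal or gonadal programme to reverse it. Nothing here suggests either, and routine STR authentication covers replacement by an unrelated line, so this doesn't change our prediction.

We should therefore specify that the intact HSD3B1 reporter will be more active than the HSD3B2 reporter. We expect HSD3B1 to stand clearly above empty vector, with HSD3B2 low and perhaps near background. The size of the gap will depend on the fragment boundaries, so we commit to the direction without fixing a fold change. Intact HSD3B1 then serves as our reference for finding which deletions and mutations remove activity.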